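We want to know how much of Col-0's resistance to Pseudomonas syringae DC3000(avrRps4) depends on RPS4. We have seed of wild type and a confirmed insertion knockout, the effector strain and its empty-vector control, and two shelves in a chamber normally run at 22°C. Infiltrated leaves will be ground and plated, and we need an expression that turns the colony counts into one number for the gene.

Grow and infect at 24°C, then subtract the knockout's protection from wild type's. The reason lies in how counts arise.

Empty-vector bacteria multiply as far as basal defense permits, and effector recognition lowers that level. For each genotype on a given day, protection is therefore:

P = mean log10 count (empty vector) − mean log10 count (avrRps4).

Wild-type protection comes from RPS4 together with its backups, while knockout protection comes from backups alone. At temperature T, the nonredundant contribution is:

C(T) = P(wild type, T) − P(knockout, T).

Whenever the backups suffice, C approaches zero, however well RPS4 works. That can happen at 22°C, partly through the Columbia-specific gene SNC1. At 24°C the backup fails while RPS4 still functions, so the knockout becomes fully susceptible and C is large. By 28°C wild type fails too, and C collapses again.

Thus one zero cannot establish fixed redundancy. This window rests on one laboratory's work, and others report mixed results, so check C at both 22°C and 24°C in independent runs.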